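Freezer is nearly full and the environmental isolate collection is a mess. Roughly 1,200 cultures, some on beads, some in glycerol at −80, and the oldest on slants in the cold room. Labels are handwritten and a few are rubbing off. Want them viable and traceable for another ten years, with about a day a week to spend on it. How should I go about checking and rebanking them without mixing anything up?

I would inventory first, rescue the most vulnerable cultures next, and rebank only what needs it. Sound −80 °C stocks should last another ten years, so many will only need a secure identity. At 30 to 40 cultures a week, redoing everything would take most of a year.

1. Photograph every label and box before handling rubs off more, keeping frozen tubes on dry ice. Give each culture a permanent number in a backed-up register, with its original label text, source, date and position. Mark doubtful identities as doubtful rather than guessing.

2. Decide what to keep. Retiring true duplicates and cultures with no recoverable history frees space, but keep repeat isolates from different dates, which may show persistence.

3. Rescue the slants first, then anything with a fading label or a history of thawing. Cover dried slants with broth and incubate before declaring them dead.

4. Test about 5 to 10% of the frozen stocks, spread across ages and formats, and rebank any batch that recovers poorly. Remove one bead or scrape the surface without thawing.

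5. Work in batches of about 12, with only one culture open at a time. Print cryogenic barcode labels beforehand, and scan or cross-check at every transfer.

6. Streak on nonselective agar and check purity, confirming identity by MALDI-TOF if available. Give each organism from a mixed culture its own number. Streaking a couple of days before your main session makes the weekly schedule work.

7. Freeze a heavy suspension of fresh, pure growth in broth with 15 to 20% glycerol, as a master and a working vial. Beads cost more but are handier for frequently used strains. Keep masters in a separate alarmed freezer, arranging that space before you start.

8. Discard originals only after the new stock has grown from frozen, then spot-check a few boxes each year.

For irreplaceable isolates, add an off-site or freeze-dried copy.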